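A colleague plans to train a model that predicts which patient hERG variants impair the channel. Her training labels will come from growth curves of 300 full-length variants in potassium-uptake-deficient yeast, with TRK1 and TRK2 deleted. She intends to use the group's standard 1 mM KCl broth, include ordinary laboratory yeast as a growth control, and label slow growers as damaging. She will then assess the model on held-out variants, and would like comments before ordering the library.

First titrate unmutated hERG against empty vector, because every label depends on those two growing differently. hERG supports this mutant at 5 and 10 mM KCl, but not below 2 mM. In the proposed broth, harmless variants would be labelled damaging, and the held-out labels would share the error. Ordinary yeast would give no warning, since it grows even on contaminating potassium.

The concentrations rest on limited evidence from one strain, using codon-optimised, C-terminally tagged hERG on a high-copy vector in liquid. Results also vary from lab to lab, so she should run the following with her own construct, strain and medium.

1. Raise both control cultures with 100 mM KCl and wash them thoroughly in pure water to remove leftover potassium.
2. Seed replicates at an OD450 of 0.05 in inducing medium buffered to pH 6.0, containing 0, 0.1, 1, 2, 5, 10, 15, 20, 25, 30, 35 or 100 mM KCl.
3. Track growth at room temperature for four to five days. Expect similar rates at 100 mM, which shows general health and says nothing about rescue.
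4. Select the concentration giving the largest reproducible rate difference while empty vector remains flat. If neither grows, try more potassium, and if both grow, try less.
5. At that concentration, verify that a nonconducting mutant does not rescue. Its expression and surface level should resemble unmutated hERG's. This matters because an overexpressed membrane protein might promote uptake without conducting potassium itself.
6. Test alleles of known function, both normal and impaired. Rescue by the unmutated channel does not guarantee that the assay can distinguish patient variants.

She should order the library only once the controls separate and the known alleles sort correctly, then label variants against all three controls. If separation never appears, she should check expression and take her training labels from another functional assay.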